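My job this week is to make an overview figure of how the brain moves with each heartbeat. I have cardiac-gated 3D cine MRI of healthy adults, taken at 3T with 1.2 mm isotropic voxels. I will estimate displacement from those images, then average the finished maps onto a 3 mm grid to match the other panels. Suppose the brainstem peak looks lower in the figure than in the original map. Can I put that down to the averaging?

A 3 mm grid makes me pause, because voxel size can push these numbers in a surprising direction. When human brain cine is acquired with voxels coarser than about 1.8 mm, the phase-based optical flow method 3D q-aMRI returns larger displacements than it does from finer scans. Matching the matrix and the physical smoothing does not remove that increase. If I had been given 3 mm acquisitions, I would expect high readings and keep them apart from the fine ones.

But where does my 3 mm step come? It comes after estimation. The estimator only ever sees 1.2 mm images. Each display voxel is then a mean of displacements already calculated, and a mean cannot exceed the largest value that went into it. A narrow peak averaged with quieter neighbours will drop, so my ordinary expectation is right.

I'll process everyone with the same settings, take any quoted peak values from the 1.2 mm maps, and note in the caption that the panel shows averaged apparent displacement. The figure goes ahead on the 3 mm grid.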